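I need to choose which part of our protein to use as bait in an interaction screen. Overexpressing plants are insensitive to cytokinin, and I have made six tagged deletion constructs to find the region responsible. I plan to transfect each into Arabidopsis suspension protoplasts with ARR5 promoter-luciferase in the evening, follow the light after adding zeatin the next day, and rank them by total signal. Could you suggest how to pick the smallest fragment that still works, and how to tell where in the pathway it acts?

Your ranking depends on having a large hormone response, and this plan is likely to give a very small one. By morning, basal luciferase will mask most of the induction. The reporter alone is also weakly inducible, apparently because B-type regulators are limiting. Active and inactive fragments could look identical, leaving you to choose a bait from noise. Read on the day of transfection and supply ARR2.

1. Run a pilot with starts between six and eight hours and 0.5–2 µg ARR2 plasmid. Choose the combination with the largest hormone response relative to scatter, since the standard timings come from a single dark-grown culture.
2. Transfect about 200,000 protoplasts with 3 µg reporter, your chosen ARR2 dose (typically 1 µg) and 1–2 µg deletion construct. Equalise total DNA and make four to six replicates.
3. Include reporter alone, ARR2 without a fragment, fragments without ARR2, and ARR2 with your full-length protein. Pair ARR2 with ARR22 as the inhibited control and with non-phosphorylatable ARR22 as the inactive one.
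4. At about hour six, split each transfection into two wells, add D-luciferin to 200 µM and read every five minutes at 25 °C.
5. One hour later, add trans-zeatin to 1 µM or mock, and read for another ten hours.
6. Use the pretreatment area under the curve (AUC) as basal activity. From the later readings, calculate S = AUC(zeatin) − AUC(mock). Rank by 1 − S(ARR2 plus fragment)/S(ARR2), because total light compresses the differences.
7. Blot for every fragment, and normalise to co-transfected GFP if uptake varies.
8. Titrate ARR22 to show that you can resolve partial inhibition. The assay is best supported for strong inhibitors, and too much ARR2 might hide a weakened fragment.

Take the shortest expressed fragment that inhibits like the full-length protein, and test it against constitutively active ARR2 D80E. If D80E escapes, the fragment probably acts on the upstream phosphorelay. If D80E is suppressed too, consider action at or after ARR2, or a general effect on expression.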